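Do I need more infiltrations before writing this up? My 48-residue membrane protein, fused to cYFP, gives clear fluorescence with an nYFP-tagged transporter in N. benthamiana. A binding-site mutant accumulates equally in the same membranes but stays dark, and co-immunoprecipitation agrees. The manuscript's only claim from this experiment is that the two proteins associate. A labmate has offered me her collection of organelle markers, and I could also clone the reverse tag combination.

You can write it up with the combination you have. Show the wild type and mutant at identical acquisition settings, quantify fluorescence across independent infiltrations, and include the expression blot and co-immunoprecipitation.

Your labmate's markers would become important if you were saying where the association occurs. With a protein that short, either YFP half can interfere with sorting, so reverse combinations may both light up yet mark different compartments. A location claim would call for both combinations with the whole marker set, along with tests of tag position and inoculum density.

Your claim, though, is simply that the proteins associate. An overlooked compartment would not undo the positive signal you obtained, and you are drawing no conclusion from places that stayed dark. The relevant worry is the YFP halves assembling nonspecifically, which your matched mutant addresses, with independent support from the pull-down.

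Describe the result as an association detected on transient expression in leaves, state which fragment was attached where, and submit.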